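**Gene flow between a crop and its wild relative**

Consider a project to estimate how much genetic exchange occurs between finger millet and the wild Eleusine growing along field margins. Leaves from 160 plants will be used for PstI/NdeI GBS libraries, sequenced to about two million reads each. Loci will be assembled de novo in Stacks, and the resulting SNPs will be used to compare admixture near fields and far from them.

The customary route builds the reference with cstacks, which can omit shared tags without reporting any error. In some finger millet PstI/NdeI libraries, losses begin at roughly a million reads per sample and fall on the more deeply sequenced tags. This project lies within that range.

Run ustacks on each plant, label the consensus sequences by sample, and combine them in an artificial FASTQ file. Run ustacks on that file with -m 1. This retains almost everything cstacks finds and eliminates the drop with depth. For variable wild material, -M 2 -N 4 is a reasonable first try. Because the crop is allotetraploid, adjust it until alleles join while subgenome copies remain separate.

Next, keep tags found in at least 50% of plants, run all-against-all blastn, and reduce each group with at least 98% identity to one tag. Near-identical entries otherwise conceal SNPs.

Screen the added tags for repeats and excess heterozygosity, as their genotype accuracy is not established. Then align the reads to the collapsed reference and estimate admixture from those calls.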